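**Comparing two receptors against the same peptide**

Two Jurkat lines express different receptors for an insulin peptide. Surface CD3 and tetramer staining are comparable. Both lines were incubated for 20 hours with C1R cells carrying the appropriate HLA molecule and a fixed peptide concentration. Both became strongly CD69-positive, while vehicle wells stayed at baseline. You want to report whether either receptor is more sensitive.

**Possible problem:** The incubation may have erased a difference. Once CD69 flattens out in the faster line, the slower line can overtake its own lag and finish level, even if it initially needs around ten times more ligand.

**Main fix:** Repeat with a 4-hour coculture. Extra replicates at 20 hours will not recover a difference that has already closed.

**Setup:** Combine 100,000 Jurkat cells with 50,000 peptide-treated C1R cells per well, in triplicate, over a range of doses. Add vehicle and receptor-negative controls. Give each line 4 hours on plate-bound anti-CD3, and require matching responses before attributing any difference to the receptor.

**Analysis:** Stain for viability, CD3, CD20 and CD69. Assess CD69 brightness and frequency among live CD20-negative events. At equal response, divide the weaker line's dose by the stronger line's dose.

**If the lines still match:** Harvest sooner or examine CD3ζ phosphorylation. Support for exactly four hours is slim, so test 2, 4, 6 and 20 hours and use a point where the stronger response is clear but unfinished.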